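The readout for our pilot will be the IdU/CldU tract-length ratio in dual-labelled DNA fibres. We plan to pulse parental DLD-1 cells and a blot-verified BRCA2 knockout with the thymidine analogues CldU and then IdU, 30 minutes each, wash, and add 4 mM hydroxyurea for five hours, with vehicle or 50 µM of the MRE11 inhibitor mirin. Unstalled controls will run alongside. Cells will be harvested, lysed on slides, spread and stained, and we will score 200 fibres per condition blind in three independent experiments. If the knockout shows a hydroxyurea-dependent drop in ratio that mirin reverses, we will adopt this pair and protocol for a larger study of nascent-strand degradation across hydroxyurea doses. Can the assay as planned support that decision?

The first thing I wonder is whether the knockout simply replicates more slowly. That would shorten both tracts, though, so it largely cancels in the ratio, and the unstalled controls would reveal any imbalance between the pulses. Could continued synthesis in hydroxyurea distort things? You wash out the IdU first, so residual fork movement should add little label, and the IdU remains the newest labelled DNA, first in line for degradation.

Then there's dynamic range. At roughly 1 kb per minute, each pulse labels about 30 kb. Losing 10 kb over five hours would take the ratio from about 1 to 0.7, which should be resolvable with 200 fibres per condition and three experiments. Very extensive degradation could erase some IdU tracts and remove those fibres from scoring, but that would understate the loss, so it wouldn't undermine a positive result.

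What about the background? DLD-1 is mismatch-repair deficient, and such lines can have impaired MRE11. But both lines share that background, and too little nuclease activity would make the pilot fail your criterion, so you wouldn't adopt an unsuitable pair. Breakage during spreading doesn't explain a positive result either, since it has no reason to depend on genotype, hydroxyurea and mirin together.

Mirin itself isn't perfectly specific. Still, it arrives after labelling, so it can't fake a rescue by changing synthesis during the pulses. Its specificity, like possible clonal differences in the knockout, would matter more if you were establishing a new mechanism. Here you are asking whether this pair shows measurable, suppressible loss of nascent DNA after stalling. Lower hydroxyurea doses may behave differently, but that is what the larger study is for.

So yes, the assay can support that decision, and I'd run the pilot as planned.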